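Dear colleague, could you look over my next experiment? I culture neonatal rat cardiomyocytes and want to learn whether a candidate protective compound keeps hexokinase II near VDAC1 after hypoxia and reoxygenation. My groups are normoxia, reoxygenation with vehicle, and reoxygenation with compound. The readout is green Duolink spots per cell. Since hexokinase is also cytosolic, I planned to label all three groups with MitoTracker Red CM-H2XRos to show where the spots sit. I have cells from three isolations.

I would take the dye out of every sample you intend to count. It can suppress spot detection, and reoxygenation can alter the membrane potential that drives its uptake. Unequal losses could then disguise or imitate protection.

1. From each isolation, plate counting, localization and immunofluorescence coverslips for all three groups.
2. Load only the localization coverslips, using 500 nM for 30 minutes before fixation.
3. Run PLA on the counting and localization coverslips together, including dye-free controls without primary antibody.
4. Count dye-free spots in maximum projections of whole cells, with one threshold set from those controls. Cardiomyocytes can have two nuclei, so check cell numbers before dividing.
5. Show location in single planes from the stained cells, accepting sparser spots.
6. Measure mitochondrial area on the third set with TOMM20 antibody. If it changes, also divide mean spots per cell by mean area per cell.

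The interference is sparsely documented, and its size in your cells is unknown. To find out, image stained and unstained coverslips identically within each group and compare counts.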